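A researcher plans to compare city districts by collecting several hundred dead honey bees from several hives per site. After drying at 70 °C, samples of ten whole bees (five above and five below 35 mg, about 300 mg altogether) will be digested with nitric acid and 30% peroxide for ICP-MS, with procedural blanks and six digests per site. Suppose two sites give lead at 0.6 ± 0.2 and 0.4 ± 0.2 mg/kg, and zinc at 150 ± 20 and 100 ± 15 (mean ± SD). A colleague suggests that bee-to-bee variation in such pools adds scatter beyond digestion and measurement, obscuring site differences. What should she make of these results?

She can conclude that zinc is higher at the first site, but lead is unresolved, quite probably for the reason her colleague gives.

With six digests per site, the zinc difference is 50 mg/kg, with a 95% confidence interval of roughly 27 to 73. The lead difference is 0.2 mg/kg, with an interval of roughly −0.06 to 0.46. The same 1.5-fold ratio is therefore clear for one element and lost in scatter for the other.

Well above the blank, digestion and ICP-MS typically contribute roughly 5–10% variation, whereas lead varies here by 33–50%. Pooling ten bees reduces individual variation only about threefold, and one bee carrying a lead-rich particle can dominate a digest. Balancing body weights does not prevent that. Zinc is physiologically regulated and varies less.

She should grind a hundred or more bees per site and digest replicate 300 mg portions. If the scatter shrinks, sampling was responsible, and if it persists, she should examine contamination and digestion. Meanwhile, she should not report the sites as equal in lead.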